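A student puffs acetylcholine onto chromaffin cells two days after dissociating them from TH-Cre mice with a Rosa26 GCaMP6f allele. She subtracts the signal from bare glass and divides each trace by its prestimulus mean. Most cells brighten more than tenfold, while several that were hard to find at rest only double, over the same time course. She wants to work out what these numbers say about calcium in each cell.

A cell's baseline contains both resting indicator fluorescence, G, and autofluorescence, A, which subtracting bare glass leaves behind. Stimulation multiplies only G by the true change R, so

F/F0 = (RG + A)/(G + A) = 1 + (R − 1)G/(G + A).

Expression therefore cancels only when G dominates. If G supplies a tenth of baseline, an elevenfold rise reads as twofold. This explanation is untested, but TH-Cre can label unevenly, so she should suspect weak expression first. She should plot ratios against baseline brightness, check GFP staining, and report faint cells separately.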